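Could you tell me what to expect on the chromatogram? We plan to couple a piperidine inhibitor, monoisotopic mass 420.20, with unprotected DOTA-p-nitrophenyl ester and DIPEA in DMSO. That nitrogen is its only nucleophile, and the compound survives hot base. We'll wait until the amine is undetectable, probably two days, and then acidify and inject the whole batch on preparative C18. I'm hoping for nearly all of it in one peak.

You needn't fear attaching two chelators, since the inhibitor offers only one site.

The chelator, however, has several exposed groups, and your endpoint reports on none of them. Whenever a test follows only the starting material, it gives the same reassuring reading for finished product and for product that still has something to shed.

In your case, expect the conjugate at a neutral mass of 806.38, possibly followed by later peaks at 927.40, 1048.42 and 1169.44. These carry one, two and three extra p-nitrophenyl groups on the DOTA. Their origin is unsettled and their abundance may depend on the reagent batch, so I can't predict the proportions. They look like the debris of a poor reaction, and your plan would send them to waste.

They happen to be heat-labile, so you can have that material back. Check for those masses before adding acid. If they show up, stir the reaction at 70 °C for 3 hours while it is still basic, as removing the base should slow cleavage. A cooled sample should then show a larger 806.38 peak and none of the other three. Acidify and inject at that point.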